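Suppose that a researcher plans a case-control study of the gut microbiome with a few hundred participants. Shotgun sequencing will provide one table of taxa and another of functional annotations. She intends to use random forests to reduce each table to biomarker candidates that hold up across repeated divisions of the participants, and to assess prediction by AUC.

**1. Her key step is to rank by Gini importance instead of SHAP. Why does that matter?**

In such cohorts, fewer features clear the importance knee in every split under SHAP. This applies to both tables, and the annotation list is frequently empty after a single round. Because the two metrics give similar AUCs, choosing SHAP and verifying only accuracy would hide the loss. The reason for the gap is unsettled, and Gini's larger yield is no proof of better biology.

**2. How should she produce the lists?**

For each table, she creates ten 80/20 train/test partitions and trains 20 forests in every training portion. She averages their Gini importances, orders them from high to low, and retains features above the knee. She repeats the fitting and cutting on the retained features for up to five rounds, recording lists and median AUC.

Using the round whose median AUC is best, she reports features found in all ten partitions, in eight or more, and in any. She also compares against the model with every feature, because pruning improves AUC for annotations but may reduce it for taxa. If very few features remain, she fits a forest solely on those eliminated since round one. If it performs well on held-out people, she tries an earlier list first.

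**3. What should she verify before committing?**

Different labs have reached different results on the two metrics, so she needs to see the advantage in her own data. She derives both rankings from the same first-round forests and tallies unanimous features, first at each ranking's knee and then at one shared list size. She also confirms that Gini's extra selections reflect more than its preference for features with many distinct values. If neither check undermines the advantage, she reports the Gini shortlists.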